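When you test whether a bacterium induces fungal pigment without contact, ordinary nutrient agar may hide the response and make a diffusible signal look absent. In Aspergillus nidulans facing Streptomyces rapamycinicus, yellow pigment is easy to see in thin mycelium on nutrient-free agar. It seems much harder to see in dense growth on minimal agar, although that comparison is only qualitative.

S. rapamycinicus secretes polaramycin B, which triggers the pigment. On nutrient-free agar, colour appears before the colonies meet, on the side facing the bacterium. Dense mycelium may receive less inducer per cell, but thick growth could also mask colour, or nutrients could alter either partner's behaviour. Whichever is right, use nutrient-free agar for this pair and feed each organism from its own plug, which should make the colour much easier to see.

Here is one way to set it up.

1. Pour agar containing only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre.
2. Cut two 15 mm wells on opposite sides. Fill the fungal well with Aspergillus minimal agar, including any supplements your strain needs, and the bacterial well with M79 agar.
3. Inoculate each plug with 1 µL of spores, at 5 × 10⁶/mL for the fungus and 5 × 10⁸/mL for the bacterium.
4. Incubate at 30°C for seven days.

Include a fungus-only plate, because a medium that colours the fungus by itself cannot show induction by eye. Exclude hidden contact by enclosing the bacterium in dialysis tubing or, on a small plate, replacing it with 10 µL of sterile-filtered supernatant from a seven-day liquid M79 culture. Expect weaker colour in both tests. If nothing colours, compare concentrated bacterial extract with a medium-only extract before concluding that nothing diffuses.

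Keep your usual agar if it already gives clear, bacterium-dependent colour without contact. Liquid minimal medium is also right for dosing A. nidulans with purified polaramycin B, since about 0.5 µg/mL induces the response even with glucose present.

Streptomyces iranensis also induces pigment in A. nidulans, but the benefit of nutrient-free agar is not established for other fungi, pigments or inducers. For a new pair, run replicate plug plates beside your usual agar, each with a fungus-only control, and switch if only the plug plates show induction. For A. nidulans with S. rapamycinicus, start on nutrient-free agar and confine the food to the plugs.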